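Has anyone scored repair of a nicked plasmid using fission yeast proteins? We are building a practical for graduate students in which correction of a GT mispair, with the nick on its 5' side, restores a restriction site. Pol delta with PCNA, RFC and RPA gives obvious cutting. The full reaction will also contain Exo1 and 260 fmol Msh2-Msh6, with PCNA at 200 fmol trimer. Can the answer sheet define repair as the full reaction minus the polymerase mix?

Define the Exo1 contribution as the full reaction minus a reaction containing Msh2-Msh6 but no Exo1.

Pol delta can restore the site by displacing the nicked strand, but that background need not survive the next addition. With budding yeast proteins, a slight molar excess of Msh2-Msh6 over PCNA nearly abolishes it. This depends on PCNA interaction and does not require mispair binding. Your ratio is 260/200 = 1.3, so your proposed subtraction could make good repair look like none.

The effect is not established for your species or substrate, so pilot four lanes: polymerase mix alone, with Msh2-Msh6, with Exo1, and with both. If it carries over, Msh2-Msh6 alone will nearly empty the product bands, and adding Exo1 will restore them. Confirm the dip by raising PCNA well above Msh2-Msh6, which should also bring product back.

Have students record total cutting and mature product separately. Displacement leaves a flap that slows one fragment, whereas mature repair gives both predicted sizes.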